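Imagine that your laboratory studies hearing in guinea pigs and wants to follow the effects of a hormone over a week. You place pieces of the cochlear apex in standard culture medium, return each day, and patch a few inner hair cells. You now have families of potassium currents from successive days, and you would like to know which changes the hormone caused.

Ask first what the medium does. Post-hearing gerbil inner hair cells stay recordable for eight days or more, yet ordinarily lose fast BK current around day 5 and regain immature I_K1, about 100 pA by day 8. You could easily blame your hormone. Millimolar calcium suppresses the resting transducer current that keeps these cells mature, so buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA to help retain BK. This is not established for guinea pigs, so test survival and compare hormone-free cultures in both media with fresh tissue.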